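Spinning stallion semen through iodixanol is meant to select sperm with intact DNA. I read that collecting above a 40% layer barely helps, since damaged sperm float there too. It takes a 30% layer to part them. So a tidy band can hold good and useless material, whenever the separation treats both alike.

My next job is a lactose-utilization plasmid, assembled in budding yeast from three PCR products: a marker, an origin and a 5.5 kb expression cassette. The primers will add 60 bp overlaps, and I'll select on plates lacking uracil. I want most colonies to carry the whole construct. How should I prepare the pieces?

I'd normally approve each by its band, but that pools everything of nearly equal length. My gel is the 40% layer, and cassettes missing an overlap, only 1% shorter, are the damaged sperm. I'd overestimate usable DNA, while yeast could close up marker and origin alone and grow. Finer separation isn't practical here, so I need a different test.

Long products of high-fidelity enzymes probably can lack their ends, costing more assemblies than point mutations do, though the evidence is thin. I'll re-amplify each purified, diluted fragment with 20-nucleotide primers matching its outermost bases, since the tailed primers would rebuild anything missing. Alongside go a no-template control and, if available, an assembled plasmid. If the plasmid amplifies and a fragment doesn't, I'll remake that fragment with PrimeSTAR GXL, accepting lower fidelity, and retest before transforming 50 fmol of each.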